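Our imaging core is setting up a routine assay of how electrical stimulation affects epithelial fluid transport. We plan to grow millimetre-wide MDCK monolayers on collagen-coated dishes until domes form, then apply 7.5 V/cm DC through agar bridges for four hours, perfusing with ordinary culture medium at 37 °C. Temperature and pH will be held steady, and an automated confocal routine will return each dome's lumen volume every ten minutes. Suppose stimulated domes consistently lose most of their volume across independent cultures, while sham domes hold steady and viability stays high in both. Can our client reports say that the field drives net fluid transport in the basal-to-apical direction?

We start with the geometry. MDCK cells face the medium with their apical surfaces, so dome fluid is basal, put there by apical-to-basal pumping. Reversed transport would therefore shrink a dome. Steady shams, controlled temperature and pH, and high viability let us attribute the shrinkage to stimulation without invoking heating or cell death. But volume alone doesn't tell us where the fluid went or what pushed it.

Let's take a hemispherical dome 100 µm across, holding about 260 pL. Losing that in four hours takes only about 1 pL per minute. The stretched cells keep the fluid under pressure, roughly 100 Pa as a ballpark. At that pressure, a single channel 1 µm wide and 10 µm long would pass around 20 pL per minute. Even if we have overestimated the pressure tenfold, one tiny opening could empty the dome while every cell stays alive and keeps pumping in the original direction.

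Could the field open such a route? At 7.5 V/cm, we put about 75 mV along the dome's width, and MDCK sheets migrate collectively in fields of this strength. At tens of micrometres per hour, cells would travel something like a dome diameter during our run, ample to rearrange both junctions and the attachments sealing the rim. A junctional leak would let fluid out apically under the dome's own pressure. A loosened rim could let it spread beneath the sheet or reach the free edge, only about half a millimetre away, without crossing the epithelium at all. Either could produce the same volume curve as field-driven secretion, and even smooth shrinkage could just mean a narrower leak.

We would run a substantial risk of reporting drainage as directed transport, so we shouldn't make the basal-to-apical claim. Our reports should say that stimulation reduces dome volume, with the route and mechanism of fluid loss undetermined.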